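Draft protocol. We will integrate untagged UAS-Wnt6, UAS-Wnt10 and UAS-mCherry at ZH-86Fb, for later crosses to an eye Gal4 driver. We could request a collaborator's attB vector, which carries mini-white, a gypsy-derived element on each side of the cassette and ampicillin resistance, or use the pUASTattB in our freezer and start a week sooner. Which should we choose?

Comments. Position effects won't confound the comparison, since all three share a landing site.

More important is the assumption that nothing happens before induction. Switches seldom reach zero, and sensitive systems register what remains. In deuterium imaging, even darkened lamps can add radio noise, probably from electronics that stay powered.

Here the idling component is the hsp70 promoter, and the receiver is a Wnt-sensitive larva, so you might recover only mCherry. In pUASTattB these untagged Wnts can kill without Gal4, probably through leak, despite cooling, dilution or extra embryos. Reports on the related Wg conflict, so measure survival yourselves.

1. Use the collaborator's vector throughout, confirming both gypsy insulators on its map.
2. Inject 200 to 300 embryos per construct.
3. Count larvae, pupae, fertile adults and founders against mCherry.
4. If deaths are specific to the Wnts, redesign before injecting more.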